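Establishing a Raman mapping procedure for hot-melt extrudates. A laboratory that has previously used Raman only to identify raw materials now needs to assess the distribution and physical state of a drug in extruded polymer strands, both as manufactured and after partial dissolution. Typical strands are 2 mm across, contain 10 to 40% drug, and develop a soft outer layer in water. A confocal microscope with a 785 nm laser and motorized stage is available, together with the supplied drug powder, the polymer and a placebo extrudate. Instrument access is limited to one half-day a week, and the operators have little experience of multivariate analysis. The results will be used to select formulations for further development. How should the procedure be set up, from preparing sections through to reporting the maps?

Start with simple band ratios on cross-sections, and use one fixed method throughout.

- Record crystalline drug, polymer, placebo and amorphous drug references, making the last by melt quenching if stable.
- Cut flat sections from three strands per formulation beforehand. After timed dissolution, blot, freeze and section, then map promptly under a sealed quartz coverslip, since drying can induce crystallisation.
- Try 20×, 50 µm steps and 1 second per point (roughly 30 minutes), then 2 to 5 µm steps across a narrow edge strip. Check for laser damage first.
- Map drug/polymer ratios for distribution and a marker for the supplied crystal form. If bands overlap, fit the references by least squares.
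- Another polymorph may share the amorphous band position. Before calling even rounded domains amorphous, compare whole spectra and check thin sections of core and wet layer between crossed polarisers at each time point.

Report maps on common scales with settings, representative spectra and depleted layer thickness, marking unconfirmed states as unassigned. Confirm shortlisted formulations by PXRD, as mapping can miss sparse crystals.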